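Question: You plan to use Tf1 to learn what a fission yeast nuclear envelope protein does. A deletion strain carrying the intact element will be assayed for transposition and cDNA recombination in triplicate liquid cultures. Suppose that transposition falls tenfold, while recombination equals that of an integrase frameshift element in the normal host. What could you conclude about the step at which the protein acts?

Model answer: The comparison treats the loss of an entire protein as the loss of one reaction. Proteins often have several roles, so the reaction can be credited with more than it contributes. For instance, mutations intended to stop ATG2A moving lipids between membranes can also weaken its tethering of those membranes, exaggerating the evidence that lipid movement matters.

The frameshift likewise removes both catalysis and the help that integrase protein gives to recombination. A host blocked only at integration would retain that help and outscore the frameshift. Reading equality as proof of normal early steps could thus conceal a role in expression, reverse transcription, nuclear import or recombination itself.

The defect cannot be called integration-specific, although the steep fall in transposition leaves an additional integration defect possible. The frameshift gives around 45% of wild-type recombination and catalytically dead integrase around 67%, so this strain would be roughly a third short. I would quantify its Gag and integrase, then repeat the assay against several active-site mutants with verified normal protein and no integration, taking their mean as the baseline.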